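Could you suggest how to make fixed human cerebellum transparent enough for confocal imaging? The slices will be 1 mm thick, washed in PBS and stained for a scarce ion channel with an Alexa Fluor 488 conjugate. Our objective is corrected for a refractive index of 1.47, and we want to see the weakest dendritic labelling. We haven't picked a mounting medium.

Reaching that index means surrounding your dye with a great deal of solute, and nothing so concentrated can be presumed inert. Enzymologists meet this when DMSO, added just to dissolve inhibitors, itself slows an RNA-cutting enzyme in some assays, possibly by disturbing RNA folding.

Your equivalent would be the 80–88% iohexol in the obvious medium, RIMS, which could make weakly labelled dendrites look bare. Through some unidentified mechanism, iohexol dims xanthene dyes like yours, and adding more makes it worse.

Choose OPTIClear, which gets to your index with less iohexol and dims less, although it still dims. Per 10 mL, use 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol and 2.0 g N-methylglucamine, adjusted to pH 7–8 with hydrochloric acid. Rock slices in at least three volumes for six hours at 37 °C, mount in the same liquid and image promptly.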